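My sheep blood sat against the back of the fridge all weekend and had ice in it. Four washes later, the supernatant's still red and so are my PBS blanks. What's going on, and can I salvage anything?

The blood froze, and ice ruptured the red cell membranes. Cells that survived are damaged and keep leaking with every spin, which is why the washes never clear and the blanks are red. I'd order fresh blood now, because even the survivors may be fragile enough to exaggerate lysis.

If you have a decent pellet and can't wait, try two or three more gentle washes in cold PBS at about 500 × g for 5 to 10 minutes, resuspending by inversion. Then incubate an aliquot in PBS for your full assay time and temperature, spin it, and compare it with a fully lysed control. A nearly colorless supernatant, below about 2 to 3% of total lysis, makes the cells usable for a same-day pilot. If it's still pink, stop, as subtracting the blank won't fix fragile cells. The remainder is only useful as lysate, for example to check your reader's linear range. Discard any results from the red-blank runs.

Store the replacement at 2 to 8°C in an insulated box on a middle shelf, away from the back wall, with a min/max thermometer beside it. Wash only what you need each day. Blood in Alsever's solution usually keeps for a few weeks. If fresh cells also give red washes, remake the PBS and confirm that it's 1×.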